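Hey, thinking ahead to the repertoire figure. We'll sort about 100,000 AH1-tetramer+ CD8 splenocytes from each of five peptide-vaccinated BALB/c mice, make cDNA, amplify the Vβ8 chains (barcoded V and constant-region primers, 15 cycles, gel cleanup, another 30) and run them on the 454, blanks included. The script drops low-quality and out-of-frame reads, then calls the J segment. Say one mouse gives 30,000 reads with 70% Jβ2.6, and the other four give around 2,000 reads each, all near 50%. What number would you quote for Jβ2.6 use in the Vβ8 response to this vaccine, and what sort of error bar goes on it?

You have five mice, so the natural summary is the mean of their five percentages, which is 54%, with the error taken from the spread among animals.

Could the uneven depth mean that the first mouse deserves more weight? Only if read sampling were the main source of noise. At 2,000 reads, the binomial standard error is already about one percentage point, tiny beside the 20-point gap between that mouse and the others. Its extra reads are mostly further PCR copies from the same animal, and they tell you nothing more about other mice. Pooling would give about 66% with a misleadingly tiny error bar, because that one mouse supplies nearly 80% of the reads.

So the equally weighted mean holds. Quote Jβ2.6 as about 54% of in-frame Vβ8 reads, with an SD of about 9 points and n = 5 mice. The SEM is about 4 points, giving a rough 95% confidence interval of 43% to 65%. Plot all five points so the high mouse is visible.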